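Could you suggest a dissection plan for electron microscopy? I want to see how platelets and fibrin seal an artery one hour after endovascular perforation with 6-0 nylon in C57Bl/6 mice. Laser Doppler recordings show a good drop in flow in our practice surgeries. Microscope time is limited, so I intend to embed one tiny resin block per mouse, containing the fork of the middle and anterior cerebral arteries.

That block will probably miss the plug. In C57Bl/6 mice, the filament usually appears to pierce the proximal intracranial internal carotid, which bends sharply after entering the skull. Evidence is limited, and the site varies between animals and probably with strain or filament size, so check in freshly euthanized pilots with the filament left in place.

Cut the artery flush with the carotid canal under direct vision, keeping everything through the bifurcation and both branch stumps. Embed ordered pieces, screen semithin sections from the proximal end, and thin-section where you find the breach.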